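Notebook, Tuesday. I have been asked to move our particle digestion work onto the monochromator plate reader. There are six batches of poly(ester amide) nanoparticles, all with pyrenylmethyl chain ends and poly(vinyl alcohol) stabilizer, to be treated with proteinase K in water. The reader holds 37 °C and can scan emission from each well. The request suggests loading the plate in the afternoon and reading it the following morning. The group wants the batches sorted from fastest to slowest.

The usual screen would take one endpoint and reward the largest drop in I_III/I_I, but that fails twice here. These particles begin near the water value, around 0.61, and the ratio climbs towards 0.67–0.69 as they degrade. It may then retreat, so by morning my fastest batch could read below one that is just peaking.

I need a kinetic run on a sealed plate. I will excite at 339 nm, locate the bands near 376 and 387 nm, and divide the latter intensity by the former. Each well gets its own intact baseline, which I will subtract from later readings. I will check for an immediate jump on adding enzyme, read every few minutes until the curves settle, and sort batches by peak time. Enzyme-free wells should stay flat.

Plate readers are unvalidated for this small change. First I must compare intact and hydrolysed samples (2 mM NaOH, 24 hours, 37 °C) against cuvette readings, checking direction as well as size. I will also run light scattering, because particles still remain at the peak.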